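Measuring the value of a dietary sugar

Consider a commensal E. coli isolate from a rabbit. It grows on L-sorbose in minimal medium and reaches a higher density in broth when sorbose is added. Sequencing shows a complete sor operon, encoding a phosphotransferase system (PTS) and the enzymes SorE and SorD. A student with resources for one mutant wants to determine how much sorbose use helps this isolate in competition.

The best target is sorE, which encodes sorbose-1-phosphate reductase and should be deleted in frame. Removing the transporter components sorAM can leave growth on sorbose intact, probably because other PTS transporters feed the pathway. A valuable pathway could then appear worthless. SorD is also risky, since sorbitol metabolism provides a counterpart. Support for this choice comes from a single genetic background, so each new mutant needs testing.

Incubate washed cells on sorbose alone for 72 hours with parent and no-carbon controls. Confirm normal glucose growth and rescue by complementation.

An enzyme block may make sorbose inhibitory, plausibly through sugar phosphate accumulation. To detect this, divide the mutant's growth-curve area in sorbose broth by its area in plain broth. Allowing for replicate scatter, values above one suggest residual use and values below one indicate sensitivity. For a sensitive mutant, seek a harmless concentration that still benefits the parent.

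Finally, compete the strains in both broths, dividing the final mutant-to-parent ratio by the initial ratio. Expect about one without sorbose. If sensitivity persists, the index reflects both inhibition and lost nutrition.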